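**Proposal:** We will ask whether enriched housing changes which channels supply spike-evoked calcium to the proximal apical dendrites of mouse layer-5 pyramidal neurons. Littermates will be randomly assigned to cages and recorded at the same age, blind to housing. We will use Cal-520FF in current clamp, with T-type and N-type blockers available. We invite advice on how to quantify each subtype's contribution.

**Review:** Developmental differences would be the usual objection, but age-matched littermates answer it.

My concern is that contributions will have to be inferred from inhibitor responses. Such a response includes the target's own output and that of anything disturbed along with it. Something similar happens when unlabelled competitor is used to define an antibody fragment's receptor binding. If the labelled fragment carries a cell-penetrating peptide, the competitor may strip off nonspecific binding too, inflating the estimate.

Here the drugs may alter the spike that drives calcium entry. ML218 with NNC 55-0396 can diminish it, probably overstating T-type entry. N-type block can lengthen it by leaving BK potassium channels unactivated, so calcium increases. If enrichment merely strengthened that coupling, the authors could wrongly announce a loss of N-type influx.

Because these effects are not consistent across laboratories, the authors should measure the local spike with each blocker in both housing groups. They can load JPW1114 for 30 minutes, repatch without dye, and image the calcium recording site at 20 kHz. Early widening or increased calcium calls for blocking BK with 1 μM iberiotoxin first, then calculating 1 − (signal with both)/(signal with iberiotoxin), which applies to the broadened spike. If the spike loses height, they should report a drug-sensitive fraction and leave the subtype's contribution open.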